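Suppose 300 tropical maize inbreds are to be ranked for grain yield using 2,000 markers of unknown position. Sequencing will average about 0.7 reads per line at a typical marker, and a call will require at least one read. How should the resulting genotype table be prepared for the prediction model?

Keep markers up to 70% missing and fill each with continuous random forest predictions from the others, iterating without phenotypes.

To see why, assume Poisson read counts. The missing fraction is then exp(−0.7), about half. With independent gaps, two lines share calls at only 0.5² = 25% of markers. Centered mean filling zeroes every other term in their estimated relationship, whereas forests estimate those terms.

Those estimates may carry kinship information even when inaccurate, though that explanation is unproven. Yield accuracy in such maize can nevertheless improve roughly 30% with median masked-call R² near zero, so use the forests despite poor recovery.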